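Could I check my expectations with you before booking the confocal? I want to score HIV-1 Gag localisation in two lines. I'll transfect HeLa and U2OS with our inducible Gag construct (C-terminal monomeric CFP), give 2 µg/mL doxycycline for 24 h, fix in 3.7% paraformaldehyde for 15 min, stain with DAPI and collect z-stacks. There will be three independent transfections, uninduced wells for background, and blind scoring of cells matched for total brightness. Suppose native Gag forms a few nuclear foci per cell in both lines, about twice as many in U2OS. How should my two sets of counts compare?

Let's start with what we actually count, which is Gag carrying CFP. Could the tag create nuclear foci by itself? It would need to supply either a targeting signal or enough self-association to cluster the protein. CFP has no nuclear localisation signal, and the monomeric form has very little tendency to dimerise. At the C-terminus it also leaves Gag's N-terminal myristoylation site free. The tag can affect particle shape, and any cleaved CFP could enter the nucleus, but that would give a diffuse glow. To erase a twofold difference, the tag would have to add several foci per cell or act differently in the two lines, and we have little reason to expect either.

Next, we might worry that one line expresses more Gag, since clustering depends on concentration. Matching cells for total brightness deals with most of that, provided we use the same imaging settings and avoid the very brightest cells.

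Finally, could we count something that isn't nuclear Gag? DAPI can bleed into the cyan channel, and puncta above or below a flat nucleus can look internal in a projection. The uninduced wells will reveal bleed-through, which sequential imaging with CFP excited near 440 to 458 nm should keep small. Scoring through the z-stacks lets us exclude surface puncta.

So we should expect a few nuclear foci per expressing cell in both lines, with U2OS averaging about twice the HeLa count and uninduced wells near zero. Much of the Gag will still be in the cytoplasm and at the plasma membrane. You can book the confocal with the plan as it stands.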